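A microscopist would naturally assume that cells which glow brightly in culture will also stand out in tissue. Yet mast cells with long fluorescence lifetimes are, inexplicably, the dim group in living skin, where culture settings can miss them. More generally, a rule based on how positives look in one setting can exclude real ones in another.

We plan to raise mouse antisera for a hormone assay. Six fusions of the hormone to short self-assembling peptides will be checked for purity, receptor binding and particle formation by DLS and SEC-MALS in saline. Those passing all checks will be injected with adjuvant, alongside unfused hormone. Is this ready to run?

One check demands an expected appearance, so useful exceptions would disappear unexamined.

| Part | Skin imaging | Antiserum production |
|---|---|---|
| Wanted | Mast cells | Strong immunogens |
| Demanded | Brightness | Particles in saline |
| Overlooked | Dim cells | Apparent monomers |
| Cost | Low counts | Possibly the best serum |

The cases share a selection error, with no common mechanism implied.

The plan needs one change. Limited evidence shows that a fusion can look monomeric by both methods and still be substantially more immunogenic, so remove particles from the pass criteria. Retain the purity and binding checks. Slightly slower receptor dissociation or greater lymph node signal at 72 hours may help to set priorities, but their absence excludes nothing. Inject apparent monomers too, matching dose and adjuvant, and select on the antibodies obtained.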